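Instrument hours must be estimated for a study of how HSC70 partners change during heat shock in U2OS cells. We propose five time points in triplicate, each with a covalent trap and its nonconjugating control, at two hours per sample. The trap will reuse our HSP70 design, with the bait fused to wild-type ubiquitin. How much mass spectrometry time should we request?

Hits arise when the bait's ubiquitin bonds to partners and enriches them over the control, so every budgeted hour depends on a productive fusion. Unlike HSP70, HSC70 with wild-type ubiquitin delivers barely any significant partners in U2OS cells, perhaps owing to proteasomal turnover. Substituting arginine for ubiquitin's lysine 48 delivers hundreds or more.

We will therefore put K48R into both the trap and its ΔGG control before heating any cells. We will request 60 hours for the thirty samples, plus blanks and standards, scheduled after the rebuild.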